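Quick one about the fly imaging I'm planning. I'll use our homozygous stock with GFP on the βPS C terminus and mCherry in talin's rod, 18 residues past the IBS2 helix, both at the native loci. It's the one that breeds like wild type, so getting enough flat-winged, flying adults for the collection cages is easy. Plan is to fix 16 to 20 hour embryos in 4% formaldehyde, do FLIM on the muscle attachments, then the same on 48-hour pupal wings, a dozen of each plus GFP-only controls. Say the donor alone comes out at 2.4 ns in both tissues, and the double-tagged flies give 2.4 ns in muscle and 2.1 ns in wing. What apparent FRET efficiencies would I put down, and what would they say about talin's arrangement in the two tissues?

Apparent efficiency is one minus the ratio of the double-tagged lifetime to the donor-only lifetime, giving 1 − 2.4/2.4 for muscle and 1 − 2.1/2.4 for wing.

If the interpretation proved wrong despite good GFP-only controls, one unseen cause could be that the tags distort the adhesions. However, both proteins are essential, and substantial loss of function causes muscle detachment, lethality or wing blisters. This homozygous stock has no untagged copies to compensate, yet it breeds normally and flies on flat wings. Disruption large enough to explain the contrast is therefore unlikely.

Donor-only controls would also miss nonfluorescent mCherry in embryos, which would mimic a lack of proximity. Erasing the signal would require most acceptors to be dark, which is unlikely after hours of talin accumulation and would be apparent in the red channel.

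The values to record are 0% in muscle and 12.5% in wing. They indicate that talin's IBS2 region lies within roughly 10 nm of the integrin tail for some molecules in wing adhesions, with no detectable proximity in muscle. This supports different talin arrangements in the two tissues. The 12.5% is a population average, so it gives neither a distance nor a bound fraction, and muscle talin can still bind integrin through its head.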